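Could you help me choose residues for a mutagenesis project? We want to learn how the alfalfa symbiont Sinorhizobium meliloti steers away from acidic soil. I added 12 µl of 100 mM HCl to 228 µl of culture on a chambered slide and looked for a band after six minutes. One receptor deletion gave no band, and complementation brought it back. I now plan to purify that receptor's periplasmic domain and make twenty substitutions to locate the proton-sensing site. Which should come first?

Confirm the receptor before making any substitutions. Your addition gives 5 mM acid throughout the chamber, so the bandless mutant might navigate normally yet behave differently in acidified medium. Complementation cannot distinguish these possibilities.

Deliver 25–100 mM HCl from a microinjection needle at about 0.4 picoliters per minute into 270 µl, leaving bulk pH unchanged. Film from five seconds before insertion through thirty seconds afterward, comparing wild type, your mutant and a motile, nonchemotactic control. If the mutant flees, test combined deletions for redundancy. Choose your protein from whichever deletions abolish immediate escape.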